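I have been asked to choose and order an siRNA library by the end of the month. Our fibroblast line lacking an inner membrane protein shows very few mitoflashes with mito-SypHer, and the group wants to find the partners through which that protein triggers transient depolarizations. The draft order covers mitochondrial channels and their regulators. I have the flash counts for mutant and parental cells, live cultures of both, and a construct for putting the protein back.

This order assumes that the mutant depolarizes less often, and I don't know that yet. A flash is the alkalinization that answers a voltage drop, so flash rate equals drop rate times the fraction of drops answered, or coupling. A knockout can collapse that fraction and leave the drop rate intact. We could spend the budget looking for a triggering defect that doesn't exist.

First, I'll load both SypHer lines with 20 nM TMRM and make sure that each is polarized, with usable range in both probes. I'll film at 37°C with concurrent 488 and 561 nm excitation, no slower than one frame a second.

Second, I'll build the event list entirely from TMRM. This matters most, because starting from flashes would omit the very events in question. I'll accept sudden, reversible losses beyond baseline noise, treat a synchronous region as one event, and check focus in SypHer afterwards.

Third, I'll label an event coupled when SypHer in that region climbs above noise within about one frame of onset. The recoveries needn't agree.

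Fourth, I'll work out drops per minute and coupled drops over total drops for every cell. Cells with none contribute a zero rate and no coupling value. I need around 60–200 drops per line across at least three runs.

Fifth, I'll repeat this with the protein restored, accepting that rescue may be incomplete, and check for apoptotic stress, which itself weakens coupling. Since reports from other labs conflict, I also need to see untreated parental coupling near 90% or above before trusting the approach here.

Then I can choose. If drops are rarer, a screen for initiation partners makes sense. If only coupling falls, I'll redesign it around the pH response, use coupling as the readout, and keep the candidates broad, since this won't reveal the molecular cause. If both change, the screen must score both.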